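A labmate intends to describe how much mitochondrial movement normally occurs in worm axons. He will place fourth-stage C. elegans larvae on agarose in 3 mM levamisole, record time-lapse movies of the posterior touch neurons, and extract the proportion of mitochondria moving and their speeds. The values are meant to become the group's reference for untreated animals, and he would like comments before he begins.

The immobilization step needs to change. With this dose of levamisole, expect about two mitochondria in five to move, against about one in five under drug-free membrane restraint. The drug raises that proportion even when the mount stays the same. His preparation also gives more encounters between moving and stationary mitochondria, and a mean anterograde speed roughly a quarter lower. The drug itself probably contributes to that slowing. Filming more animals would only give him a more precise description of treated worms.

He should hold the larvae in drug-free buffer beneath a flexible polydimethylsiloxane membrane, for which 14 psi is a workable pressure. Compression may suppress some movement, so the pressure belongs beside every reference value. Anyone comparing against those values must match it, along with the axonal region and movement threshold. He should verify that jitter stays under the threshold and that faint moving mitochondria remain visible, then calculate moving over total for each larva and list speed separately by direction.

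I recommend approving the plan once membrane restraint replaces the levamisole pads.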